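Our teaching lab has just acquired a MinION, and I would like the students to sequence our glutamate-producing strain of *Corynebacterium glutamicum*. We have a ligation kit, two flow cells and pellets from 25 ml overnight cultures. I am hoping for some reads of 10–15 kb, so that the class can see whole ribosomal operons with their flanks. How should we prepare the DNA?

Nanopore reads cannot outrun their templates. Beads can leave just 2–8 kb, while detergents alone may release nothing. Use Zymolyase: although this bacterium lacks yeast glucan, the preparation also contains protease, which may explain its usefulness.

Suspend each pellet in 2 ml containing 30 units of Zymolyase 100T, 2% each of SDS, Triton X-100 and Tween-80, 5 mM DTT, 250 mM NaCl, 2 mM EDTA and 1 mg/ml RNase A. Incubate at 50°C for 30 minutes, then 37°C for 3 hours. Gently extract with phenol-chloroform and precipitate. Evidence is limited, so confirm roughly 20 kb on a gel before class.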